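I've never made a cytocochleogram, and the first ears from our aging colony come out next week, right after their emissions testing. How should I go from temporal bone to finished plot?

Use fluorescent whole mounts, practicing on spare ears this week. Immediately after euthanasia, open the round and oval windows, gently perfuse 4% paraformaldehyde, and fix for two hours. Decalcify in 10% EDTA until soft, about two to three days for mice and longer for gerbils.

Dissect into five or six pieces, keeping their order, and remove the lateral wall and tectorial membrane. Stain with anti-myosin VIIa, phalloidin and DAPI, mount bundles up, and collect overlapping confocal stacks.

In Fiji, trace the pillar line from apex to base. Count present and missing inner and outer hair cells per 5% of length, blinded, scoring scars as loss and tears as missing data. Include young, same-strain ears for baseline density.

Plot percent loss against percent distance, adding your species' frequency map to align the emissions by f2. If they disagree, recheck the mapping but don't discard low counts, since aging mice can keep near-normal emissions despite extensive apical outer hair cell loss.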